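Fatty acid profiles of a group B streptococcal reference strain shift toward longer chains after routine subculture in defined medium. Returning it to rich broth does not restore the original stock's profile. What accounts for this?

The likeliest explanation is that subculture selected a mutant, most probably in fabT. FabT represses the fatty acid synthesis genes, and losing it in streptococci favors longer chains, typically more C18 relative to C16. Defined medium can enrich such mutants in group B strep within one to three overnight cultures, possibly because it usually lacks fatty acids. A purely physiological adjustment should disappear after several generations in rich broth.

I would check it in this order:

1. Grow the original stock and the passaged line side by side for at least ten generations in one batch of rich broth, and harvest at the same OD and temperature. If the difference vanishes, carryover, growth phase or lipids in the broth were responsible.
2. Sequence fabT and its promoter from the stock, the whole passaged culture and several of its colonies, since the population may contain more than one allele. Mixtures show as double peaks or overlapping traces.
3. If fabT is intact, sequence both genomes. Look at the rest of the fab cluster, especially fabF, and the fak genes for fatty acid incorporation. This will also reveal a strain mix-up.

Restoring the original allele and recovering the original profile would establish the cause. For routine work, return to the frozen stock, prepare inocula in Todd Hewitt, wash them and keep growth in defined medium brief, with no overnight adaptation. Freeze the altered line separately, and recheck any membrane or antimicrobial susceptibility results obtained with it.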